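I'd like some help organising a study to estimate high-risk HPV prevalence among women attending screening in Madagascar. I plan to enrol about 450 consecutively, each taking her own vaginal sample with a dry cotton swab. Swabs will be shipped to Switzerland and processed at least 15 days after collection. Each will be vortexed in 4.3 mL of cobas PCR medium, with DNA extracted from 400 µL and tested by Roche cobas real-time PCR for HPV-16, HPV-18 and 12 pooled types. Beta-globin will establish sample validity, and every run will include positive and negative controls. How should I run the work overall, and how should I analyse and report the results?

The first surface the sample meets is cotton, which retains some cells and may carry inhibitors. Soaking and vortexing in 4.3 mL, followed by extraction, limit both effects, and beta-globin flags gross failures. The tube also holds in moisture, allowing DNA to degrade during shipping. Weak positives could be lost despite valid beta-globin, but most infections would need a large loss to become undetectable, so modest underestimation is likelier than a misleading prevalence. The guanidine medium lyses cells and inhibits nucleases, and is itself removed during extraction.

The primers and probes determine what counts as positive, so could another PCR give a substantially different answer? Assays with more types or lower thresholds will find more infections. However, validated assays compared on the same 14 types generally agree well, with disagreement concentrated near their cutoffs, and cobas's short targets tolerate moderate fragmentation. This calls for naming the assay, without requiring a second one.

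The study can proceed as planned. Use one swab type and illustrated instructions, dry swabs before sealing, keep them cool, and record refusals and collection and processing dates. Standardise elution, repeat invalid tests and arrange follow-up for positive women. Report cobas-detected prevalence among valid samples with a Wilson 95% interval, roughly four percentage points either way at 20% prevalence. Give HPV-16, HPV-18 and pooled results separately, counting coinfected women once overall, and stratify by age. Report invalid rates and positivity by storage time, and apply the estimate to screening attendees rather than all Malagasy women.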